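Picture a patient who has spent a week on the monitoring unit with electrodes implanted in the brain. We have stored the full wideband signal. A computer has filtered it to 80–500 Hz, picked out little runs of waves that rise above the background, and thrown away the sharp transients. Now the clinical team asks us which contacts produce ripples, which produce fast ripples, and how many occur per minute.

You might think everything on that list must be at least 80 Hz. But remember that the shorter a note is, the less definite its pitch. A loud, brief burst at 68 Hz carries some energy above 80, and even a perfect filter passes that part. It is a real oscillation, so the transient check accepts it too. Something like one detection in five can be of this kind. That figure is not well established, so find your own.

Here is how. Let the detector tell you when the event happened, and ask the unfiltered signal how fast it was. Compute a time-frequency spectrum at that instant, and look for a distinct peak from 60 to 500 Hz, handling any 60 Hz hum first. You need both changes, because an unfiltered spectrum searched from 80 still hides the answer.

Call anything below 80 gamma, divide the remainder at 250, and give the team all three rates. Keep the gamma events, since dropping them has not been shown to improve localization.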